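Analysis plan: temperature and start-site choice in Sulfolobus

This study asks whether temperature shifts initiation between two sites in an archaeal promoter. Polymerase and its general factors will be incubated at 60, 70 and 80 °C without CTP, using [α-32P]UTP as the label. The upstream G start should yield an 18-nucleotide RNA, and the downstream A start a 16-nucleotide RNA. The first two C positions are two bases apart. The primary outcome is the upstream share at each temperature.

Band identity will be established before temperatures are compared. Downstream RNA that bypasses the first C will stall at the second as an 18-mer, so a temperature-dependent leak could pass for a change in start-site choice.

At every temperature, matched reactions will be labeled separately with [γ-32P]ATP and [γ-32P]GTP, without phosphatase treatment. Inactive-polymerase controls will test for kinase labeling, and complete reactions will help identify abortive products. The 18-mer/16-mer ratio with the ATP label defines r. It will be measured for each condition because the leak rate is unknown. GTP label in the 18-mer will support upstream initiation without establishing that the band is pure.

In body-labeled lanes, S will be the 16-mer signal divided by its uridine count. We will calculate downstream RNA as D = S(1 + r) and upstream RNA as U = (18-mer signal − rSn)/m, where n and m are the uridine counts of the read-through and upstream 18-mers. The outcome, U/(U + D), assumes comparable turnover and little passage beyond the second stop.

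Conditions lacking usable 5′-end data will be reported as an interval from zero to the uncorrected share.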